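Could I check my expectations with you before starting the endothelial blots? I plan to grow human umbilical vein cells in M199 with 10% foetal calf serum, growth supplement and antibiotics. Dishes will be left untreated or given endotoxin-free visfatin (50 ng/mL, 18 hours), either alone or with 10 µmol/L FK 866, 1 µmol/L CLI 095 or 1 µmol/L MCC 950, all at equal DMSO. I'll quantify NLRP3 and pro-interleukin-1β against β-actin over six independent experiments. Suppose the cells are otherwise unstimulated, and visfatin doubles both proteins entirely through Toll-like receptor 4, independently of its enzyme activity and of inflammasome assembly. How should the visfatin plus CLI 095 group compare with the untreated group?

Your comparison depends on what CLI 095 does besides blocking visfatin's signal. It binds the intracellular domain of Toll-like receptor 4 and prevents adaptor recruitment, so it would also remove any background signalling driven by trace endotoxin in the serum or growth supplement. To push the blots clearly below untreated levels, that background would have to sustain a sizeable share of basal expression. In otherwise unstimulated cells with ordinary culture-grade reagents, this is unlikely. Nor is 1 µmol/L likely to be toxic or to shift β-actin. FK 866 could deplete NAD over 18 hours, but it is in separate dishes and cannot affect this comparison. Your DMSO is matched, and the antibiotics are common to all groups.

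The opposite risk is incomplete blockade because serum binds some of the drug or it decays overnight. However, 1 µmol/L is well above its usual half-maximal concentration of tens of nanomolar or less, and it binds covalently, so substantial escape is unlikely provided it goes in before or with the visfatin.

You should expect visfatin plus CLI 095 to look about the same as untreated, with both NLRP3 and pro-interleukin-1β near onefold, against twofold for visfatin alone. Under your assumptions, the FK 866 and MCC 950 groups should stay near twofold. A CLI 095-only dish would document the unchanged baseline, but I would not expect it to alter the reading.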